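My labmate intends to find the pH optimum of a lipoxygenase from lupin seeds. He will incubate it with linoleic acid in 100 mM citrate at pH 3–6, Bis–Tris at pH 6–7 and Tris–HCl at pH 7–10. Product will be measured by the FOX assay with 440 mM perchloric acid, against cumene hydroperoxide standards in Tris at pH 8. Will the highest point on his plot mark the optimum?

Most people would first read every sample off that pH 8 curve and pick the peak. But under these conditions cumene hydroperoxide gives roughly twice the color in Tris at pH 10 as at pH 8. Within citrate or Bis–Tris, the rise with pH is only about a fifth. The alkaline Tris points therefore deserve most attention, because a stronger response there could drag the apparent optimum upward.

His linoleate product may differ in how much it is affected, so he should test it directly. He needs fresh triplicate dilutions at one concentration in every buffer at every pH, reading well above background and within the linear range. All should get the same reagent batch, with each buffer's blank subtracted.

Wherever the result departs from Tris at pH 8 by more than acceptable error, he should recalibrate. Separate curves have yet to be validated as the cure, but they are the place to begin. He should prepare product standards in each reaction's buffer batch, strength and pH, fit the linear portion, and locate the peak from the converted values.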